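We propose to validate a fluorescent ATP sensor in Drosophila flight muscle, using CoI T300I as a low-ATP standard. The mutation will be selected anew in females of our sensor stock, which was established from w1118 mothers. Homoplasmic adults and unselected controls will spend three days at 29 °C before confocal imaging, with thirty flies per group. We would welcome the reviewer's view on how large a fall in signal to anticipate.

The proposal treats a newly built mutant as a known standard, although its reputation was earned in another genetic setting. An allele may do damage only in company with a second variant, one so unremarkable alone that nobody lists it in the genotype. Make the allele without that company and the standard ceases to be one.

In this design, the sensor stock contributes the rest of the mitochondrial genome, presumably inherited from w1118. I would anticipate little or no fall. A working sensor would then report normal ATP correctly and be rejected as insensitive.

My reason is specific. The severe, temperature-lethal form of T300I occurs with leucine at CoIII position 109. Most stocks, including the w1118 examined, encode proline, and mutants carrying it have essentially normal ATP and lifespan.

I recommend that the authors make no numerical prediction until they have compared their donor's mitochondrial coding region with the original mutant's. They should select the mutation in a matching lineage homoplasmic for leucine 109, and introduce the sensor through males. Controls should carry that same donor's mitochondria and share the mutants' nuclear background. After confirming both residues, they should check in a small batch that adults die within five days at 29 °C, and measure ATP biochemically on day three to establish the fall that the sensor ought to detect.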